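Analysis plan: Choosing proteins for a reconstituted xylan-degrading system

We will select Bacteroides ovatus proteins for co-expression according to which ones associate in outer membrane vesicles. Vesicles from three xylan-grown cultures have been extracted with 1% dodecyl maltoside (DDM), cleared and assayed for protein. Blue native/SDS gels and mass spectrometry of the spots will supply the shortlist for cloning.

The shortlist depends on partners forming vertical columns of spots. Directly loaded extracts may smear, possibly from excess lipid that clearing leaves in solution, and we could then omit essential subunits. We will therefore settle sample washing before scoring any associations.

Working cold, we will dilute extract tenfold with native sample buffer containing 0.5% DDM and restore its volume on a 100 kDa regenerated cellulose concentrator, initially at 3,000 × g. Part will undergo a second cycle with 0.1% DDM. Protein will be measured again, and Coomassie G-250 will be added at loading to one quarter of the nominal detergent level.

Because the supporting evidence is narrow and lipid removal is unverified, a pilot will compare equal loads of untreated material and both washed preparations. We will adopt the fewest cycles that yield compact, aligned spots, including none if appropriate. Filtrates will be examined for candidates, and newly appearing subcomplexes will be flagged as possible dissociation.

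Proteins that align consistently across cultures will proceed to cloning. Those in streaked regions will be recorded as unresolved.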